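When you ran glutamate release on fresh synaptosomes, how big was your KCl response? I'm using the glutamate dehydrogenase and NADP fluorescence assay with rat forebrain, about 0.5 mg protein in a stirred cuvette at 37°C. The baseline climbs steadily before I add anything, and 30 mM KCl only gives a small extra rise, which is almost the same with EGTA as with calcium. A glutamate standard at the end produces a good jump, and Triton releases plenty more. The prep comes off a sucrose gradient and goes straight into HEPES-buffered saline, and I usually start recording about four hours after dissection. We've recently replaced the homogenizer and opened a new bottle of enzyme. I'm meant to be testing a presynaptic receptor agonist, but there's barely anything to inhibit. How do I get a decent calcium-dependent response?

I haven't run experiments myself, but typical calcium dependent release is a few nmol/mg over five minutes. I suspect leaky, energy depleted terminals.

- Dilute gradient sucrose gradually, or switch to Percoll. Keep pellets on ice, resuspend just before use with 10 mM glucose, and aim to record within two hours.
- Check the new homogenizer's clearance, using about ten gentle strokes at 700 to 900 rpm. High supernatant LDH indicates damage.
- Run a blank without synaptosomes first. Drift implicates the reagents, particularly the new enzyme. Choose an ammonium free formulation.

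Preincubate at 37°C with fatty acid free BSA, allow five minutes with enzyme to consume external glutamate, and add 1.3 mM calcium shortly before KCl. If release remains poor, test fresh, washed P2, which is also suitable for your agonist experiment.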